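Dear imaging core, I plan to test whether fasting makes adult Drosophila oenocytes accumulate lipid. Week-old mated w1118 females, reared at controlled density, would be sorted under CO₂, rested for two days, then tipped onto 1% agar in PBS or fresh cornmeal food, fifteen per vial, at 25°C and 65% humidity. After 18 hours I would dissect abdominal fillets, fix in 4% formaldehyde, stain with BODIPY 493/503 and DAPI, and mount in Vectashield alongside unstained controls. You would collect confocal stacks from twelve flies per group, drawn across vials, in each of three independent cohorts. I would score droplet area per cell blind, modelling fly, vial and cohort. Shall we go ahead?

Picturing one of your females through the experiment, I start with the CO₂. It can disturb feeding and metabolism, but she has two days to recover and is then tipped without further anaesthesia. Her fed counterpart gets the same transfer, so handling should not separate the groups.

On agar she empties her gut, draws down glycogen and begins releasing fat body lipid, which her oenocytes can take up. Could she be drying out instead? PBS is somewhat salty, but the gel supplies water, the air is at 65% humidity, and the exposure lasts only 18 hours, so I doubt dehydration would dominate. A well-fed, week-old female usually survives starvation for roughly two days or more, so she should be properly fasted without being moribund. Eggs laid in the vial will scarcely have begun hatching and offer little food. Both groups also finish at the same time of day.

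Next I consider the wait for dissection. Droplets built up over many hours are unlikely to appear or vanish during a few minutes of ordinary handling, and nothing in your plan returns her to food. Formaldehyde then fixes the tissue without the lipid extraction that alcohols would cause, and a glycerol-based mountant should preserve droplets for routine imaging.

Under the microscope, her oenocytes contain autofluorescent pigment and lie beside very lipid-rich fat body. Either could imitate accumulation, but your unstained controls address the pigment, while confocal sectioning, the cells' characteristic ribbons beneath the cuticle and their nuclei should distinguish them from fat body. DAPI also supplies the cell count where boundaries are faint. Measuring droplet area makes the result less sensitive to staining brightness than measuring intensity would be.

None of these risks looks large enough to justify altering the design. I am fairly confident that the cells will still reflect their fed or fasted condition when we image them, so let us go ahead as planned.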